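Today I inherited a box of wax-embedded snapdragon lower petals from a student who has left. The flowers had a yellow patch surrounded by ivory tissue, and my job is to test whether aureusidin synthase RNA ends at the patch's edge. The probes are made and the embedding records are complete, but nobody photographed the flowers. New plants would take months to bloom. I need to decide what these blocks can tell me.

Blocks like these come from fixation, an alcohol series and wax infiltration, so I might expect a soluble aurone to be long gone. Yet snapdragon's yellow can persist through embedding and disappear only with dewaxing and later treatments. Discarding the box could waste good material, and dewaxing immediately could destroy my reference.

I will mount and dry sections across the patch and inspect them unstained in brightfield. If yellow is confined to the expected epidermis and neighbouring sections agree, I will photograph every section still in wax, fixing exposure and white balance and noting orientation. Only after checking those pictures will I dewax and hybridize, with a sense control.

Then I will rephotograph the fields, align on veins, mark both edges independently and count the intervening cells in several flowers. Spare landmarks will give my alignment error, below which offsets are unresolved. Yellow without RNA could reflect earlier expression.

Retention is only qualitatively established. Blank sections, or a claim of precision within a few cells, would still require fresh flowers.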